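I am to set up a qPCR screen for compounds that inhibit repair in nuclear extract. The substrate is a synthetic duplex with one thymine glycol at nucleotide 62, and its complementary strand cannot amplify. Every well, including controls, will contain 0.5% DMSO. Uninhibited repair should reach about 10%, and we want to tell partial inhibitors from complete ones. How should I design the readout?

The solvent is the obvious worry, but it is the same in every well, so it can't explain differences between them.

What bothers me more is that I'll be defining zero as a failure to copy. If a barrier only hinders copying, some copies get made anyway, and since they lack the barrier they multiply freely. That puts a floor under the measurement.

Thymine glycol is such a barrier. If I end my primer several bases short and make the polymerase cross it, a completely inhibited well will look about 6% repaired. Half inhibition will read about 11%, and no inhibition about 15%. My whole range would span little more than a cycle, and a perfect inhibitor would look mediocre.

The way to lower that floor isn't something I could have deduced. The primer should lie over the lesion and finish one nucleotide beyond it. That can give five or six cycles of discrimination, or as little as 2% background, perhaps because the lesion spoils the terminal base pair.

So I'll order a primer with its penultimate A opposite nucleotide 62 and its 3′ base opposite 61. I'll use non-proofreading Taq, as a proofreader would shrink the gap to about one cycle. My sequence may behave differently, so I'll also try endings opposite 63, 62 and 60 on pure damaged and undamaged DNA. Unless one gives a wider gap with efficient control amplification, the screen will use the primer ending opposite 61.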